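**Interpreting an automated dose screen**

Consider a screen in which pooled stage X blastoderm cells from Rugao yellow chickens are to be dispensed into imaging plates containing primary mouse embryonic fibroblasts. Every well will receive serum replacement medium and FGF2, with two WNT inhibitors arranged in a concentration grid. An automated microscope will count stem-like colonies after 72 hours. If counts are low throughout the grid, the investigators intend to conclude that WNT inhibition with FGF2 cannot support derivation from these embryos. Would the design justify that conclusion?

It would not, because every well shares a poor feeder. On primary fibroblasts, only about one embryo in ten yields stem-like colonies, even with two inhibitors. On the STO line, most or all do, for reasons still unknown. An empty grid therefore cannot rule out the medium.

Run the screen on inactivated STO. As a positive control, include avian knockout serum replacement medium with 2 µM IWR-1, 2.5 µM XAV-939 and 4 ng/mL FGF2, which supports about six passages. Judge the other doses against those wells.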